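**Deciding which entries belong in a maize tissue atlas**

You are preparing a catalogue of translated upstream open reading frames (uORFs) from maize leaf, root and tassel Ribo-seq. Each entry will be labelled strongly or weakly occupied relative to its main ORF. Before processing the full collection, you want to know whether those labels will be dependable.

**Possible problem:** Routine 27–36 nt selection removes maize's 21–25 nt footprints. These can be disproportionately common near start codons, so short uORFs probably appear weaker than they are, although the distortion may be negligible.

**Diagnosis:** Short reads are normally a minority, but findings vary across laboratories. Test your own material.

1. Prepare two or three replicates with a 20–38 nt monosome cut, or reuse wide-cut libraries. Narrow-cut libraries cannot reveal what was discarded.
2. Distinguish the classes at stop codons. Look for periodic reads whose 5′ ends coincide and whose 3′ ends differ by about 7–12 nt.
3. Accept only in-frame reads within each uORF or main ORF, counting its start and stop. Treat both classes alike.
4. Divide raw uORF counts by raw main-ORF counts. Repeat with only 27–36 nt reads, and see which entries cross your labelling threshold. Do not normalize the classes separately for this calculation.

**Action:** If labels switch consistently between windows, build the atlas from wide cuts, with columns for short, long and combined values. If labels are stable, state the window and proceed with the remaining tissues.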